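A hasty reader of membrane tension images would call every cell edge taut. Yet the probe Flipper-TR reads high even at retracting edges, probably because the optical slice catches free membrane curving up beside the glass-bound membrane, which reads lower. In general, a measurement that takes in a neighbour assigns the neighbour's signal to the target.

Consider a case from immunology.

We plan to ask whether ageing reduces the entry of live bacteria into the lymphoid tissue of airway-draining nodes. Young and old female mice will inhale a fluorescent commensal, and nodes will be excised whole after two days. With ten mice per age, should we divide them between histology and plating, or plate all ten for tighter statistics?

Excision, like the optical slice, collects more than its target. Lymphoid tissue corresponds to the adhered membrane, and the capsule and attached lymphatics to the rim. Plating will overstate entry, and unchanged drainage could conceal a real decline with age. Unlike a rim in an image, the periphery cannot be excluded afterwards, since grinding erases position.

Divide the animals. Bacteria almost wholly outside the lymphoid tissue can still supply hundreds of colonies, and extra replicates cannot remove that bias. Plate five nodes per age for viability. Section the other five untrimmed, stain B220 and CD3, and count bacteria by compartment across entire sections. Compare the ages on bacteria within the B-cell and T-cell zones.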